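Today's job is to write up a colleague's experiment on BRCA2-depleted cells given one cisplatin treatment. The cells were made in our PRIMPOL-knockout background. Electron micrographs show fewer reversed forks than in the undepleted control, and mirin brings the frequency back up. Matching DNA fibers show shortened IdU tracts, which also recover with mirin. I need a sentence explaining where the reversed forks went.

Mirin rescue can mislead when PRIMPOL repriming competes with reversal, as it can after a pre-dose. The drug also suppresses detectable gaps and may push repriming forks toward reversal, producing a rescue where little was degraded. These cells have no PRIMPOL, so that route is absent, and the fibers already show mirin-sensitive loss of nascent DNA. The usual reading holds, and I can go ahead with it. My sentence will be: "These results support MRE11-dependent degradation of reversed forks in BRCA2-depleted cells."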